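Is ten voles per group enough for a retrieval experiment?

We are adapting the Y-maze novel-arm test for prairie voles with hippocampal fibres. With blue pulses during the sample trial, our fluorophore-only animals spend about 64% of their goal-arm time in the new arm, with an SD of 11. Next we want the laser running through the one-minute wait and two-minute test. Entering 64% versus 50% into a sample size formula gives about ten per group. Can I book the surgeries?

Hold off, because your 64% belongs to a different light schedule. In mice, illumination through the delay and test can leave opsin-free controls at about 50%, although the same light during sampling spares their preference. If your voles do likewise, both groups will sit at chance whatever the opsin does. A few milliwatts can be enough, so negligible heating is no guarantee.

The suspected reason is that flashes compete with brief, unrewarded exploration. The evidence is narrow, does not separate delay light from test light, and may not extend to voles. Here is how to find out.

1. Plan for controls at 50–55% until you have measured them. That range is a judgment.

2. Cover the connector and implant, and accustom the voles to flashes outside the maze. Both precautions are reasonable, but neither is proven.

3. Run tethered, opsin-free voles with no light, sample light, and delay-plus-test light. Use separate groups or counterbalanced sessions weeks apart. This step matters most: continue only if the third condition is clearly above chance.

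4. Recalculate from that condition. The expected difference is D = f × (control mean − 50), where f is the fraction of preference you expect to remove. You need about 16 × SD²/D² per group for 80% power at a two-sided 5% level. With your SD and f = 1, a baseline of 55% turns ten voles into 78.

5. If the pilot stays near chance, change the design. Sample stimulation still addresses encoding. For retrieval, consider novel-object recognition or rewarded T-maze alternation, which measure somewhat different processes and would need validating in voles.

6. In the final analysis, test controls against 50% for each schedule before comparing groups. If every group is at chance, report that the assay failed, since that outcome shows neither impaired nor intact retrieval.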